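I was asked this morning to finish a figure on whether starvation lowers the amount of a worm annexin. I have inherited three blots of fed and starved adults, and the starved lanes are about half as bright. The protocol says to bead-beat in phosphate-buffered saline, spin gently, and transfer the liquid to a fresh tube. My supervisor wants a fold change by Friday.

Those blots only show me what stayed suspended. Without detergent, even a gentle spin can pellet much of a membrane-bound protein, and starvation could change that share enough to mimic a twofold loss. I'll take the fold change from whole worms boiled in SDS sample buffer and loaded uncleared. I'll also repeat the original preparation, resuspend each pellet to its supernatant's volume, and blot equal volumes to get pellet/(pellet + supernatant). If that share rises while the total holds, I'll report redistribution. Only a lower total means less annexin.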